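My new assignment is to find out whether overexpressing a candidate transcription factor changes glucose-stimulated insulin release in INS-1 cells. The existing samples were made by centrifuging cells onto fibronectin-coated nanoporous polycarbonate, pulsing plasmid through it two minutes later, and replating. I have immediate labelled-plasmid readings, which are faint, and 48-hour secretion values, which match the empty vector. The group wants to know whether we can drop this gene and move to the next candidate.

Most people would start by testing the secretion values against empty vector and calling the gene inactive. But if hardly any cells received it, I would get matching values whatever it does.

That faint label fits the preparation. Two minutes after a spin, INS-1 cells probably have not adhered tightly enough to seal over the pores. Bare and PVP-coated polycarbonate deliver poorly at such delays, and fibronectin apparently does too, despite its usefulness in longer culture. That last point has little evidence behind it, so I will check it.

Before judging the gene, I will get membranes coated with about 12 nm of alumina by atomic layer deposition at 90 °C. I will compare them with ours using the same pulses and two-minute delay, reading labelled plasmid immediately against untreated and pulse-only controls.

Once uptake is convincing, I will repeat both constructs on alumina, reseed equal numbers, and confirm expression at 48 hours. I will express secretion per counted cell, because plasmid-related losses could mimic reduced release. Until then, the gene stays on our list.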